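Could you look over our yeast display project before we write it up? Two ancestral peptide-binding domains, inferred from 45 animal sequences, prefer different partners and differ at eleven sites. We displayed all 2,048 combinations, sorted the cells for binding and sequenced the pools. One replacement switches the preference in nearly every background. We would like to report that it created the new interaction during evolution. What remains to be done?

Your library exhausts the eleven differences, but those differences are themselves inferred. A powerful residue acquired separately by several sampled descendants can be assigned to their common ancestor, and it will dominate your screen even if that ancestor never had it. I would spend the next effort on sampling.

First, mine genomes and transcriptomes for all usable homologs. Fill in each lineage, particularly its earliest offshoots, and add close outgroups.

Second, infer the phylogeny and both domains afresh, and list their differences again. Your library may lack the change that mattered.

Third, trace your top residue over the tree and read its posterior probability at both nodes. Absence from early offshoots, with presence in scattered younger groups, suggests repeated gains. Rerun on increasingly large subsets to see whether its placement settles, since no safe sequence count is known.

Finally, display the updated candidates, alone and combined, in the updated older domain, and confirm the best in another reconstruction.

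Until placement and binding both hold, report that the replacement suffices in your backgrounds and that its timing depends on sampling.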